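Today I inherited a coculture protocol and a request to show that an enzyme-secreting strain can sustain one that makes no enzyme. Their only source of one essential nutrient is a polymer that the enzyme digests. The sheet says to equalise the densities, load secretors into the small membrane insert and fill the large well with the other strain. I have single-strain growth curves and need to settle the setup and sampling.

The unequal volumes catch my eye, because matching densities leaves my secretors outnumbered. I need the non-producer share of all connected cells, f = DnVn/(DnVn + DpVp), using each strain's density D and volume V. If the well holds four times as much as the insert, that comes to 0.8.

I might have expected just a longer lag. But those cells would keep taking food while contributing no enzyme, and in Bacillus on protein that proportion can leave both strains without measurable growth. Giving secretors the well brings f to 0.2, so I'll try that for the demonstration.

Will my organism behave that way? Experience elsewhere is mixed, with some mixtures finishing level with pure producers or ahead of them. I'll find out by keeping positions fixed and testing a range of ratios at low and high polymer concentrations.

My existing curves can't set the stopping time, so I'll sample each mixture until it plateaus, recording total yield and strain shares. I also want secretors opposite sterile medium to check dilution, and pairings on a directly usable nutrient to check that both strains are healthy.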